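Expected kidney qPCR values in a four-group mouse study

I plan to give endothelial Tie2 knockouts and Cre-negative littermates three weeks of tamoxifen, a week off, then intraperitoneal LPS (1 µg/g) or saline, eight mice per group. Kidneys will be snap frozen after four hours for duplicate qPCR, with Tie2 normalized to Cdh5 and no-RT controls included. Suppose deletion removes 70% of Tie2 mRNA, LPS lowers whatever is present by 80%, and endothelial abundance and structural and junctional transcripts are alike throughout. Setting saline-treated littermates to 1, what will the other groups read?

My first thought is about the denominator, because LPS acts strongly on endothelium and could change Cdh5 itself. If Cdh5 halved, an 80% fall in Tie2 would look like a 60% fall, and it would have to drop fivefold to hide the effect entirely. Here, though, endothelial abundance and junctional transcripts are alike throughout, and Cdh5 encodes the junctional protein VE-cadherin. LPS can disrupt that protein at junctions without changing its mRNA, so the reference holds.

Then I consider what else the treatments do. Tamoxifen has oestrogen-receptor effects and may linger after a week, while its vehicle and the injections can cause some inflammation. All four groups share those exposures, however, so they would need a sizeable interaction with genotype or LPS to distort the ratios, and nothing here suggests one. Snap freezing should preserve the transcripts, and the no-RT controls cover genomic DNA.

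I also wonder whether the assay could detect a shortened transcript from the deleted allele. Primers outside the floxed region might understate deletion, but the supposed 70% loss is of the mRNA itself, so I can take it as given.

The two effects therefore multiply. With saline-treated littermates at 1, I expect LPS-treated littermates at about 0.20, saline-treated knockouts at about 0.30, and LPS-treated knockouts at about 0.06. At ideal amplification efficiency, those correspond to ΔΔCt values of about 2.3, 1.7 and 4.1 cycles. LPS produces the same fivefold fall in both genotypes.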